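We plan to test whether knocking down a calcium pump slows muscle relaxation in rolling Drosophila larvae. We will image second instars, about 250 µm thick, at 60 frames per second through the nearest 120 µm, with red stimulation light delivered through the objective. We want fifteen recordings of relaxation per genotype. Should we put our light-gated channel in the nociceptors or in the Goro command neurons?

Speed is the usual concern with kinetics, but your frame rate gives nearly a hundred images in a typical 1.6-second rotation, which is ample.

I would look harder at the geometry, because you provoke the movement from the only side you can see. When an animal orients its response to a stimulus, the stimulus can decide which part of that response faces the observer. Repeating the trial then mostly repeats the view.

In a roll, muscles shorten as they enter the inner curve of the C-shaped bend and relax as they leave it. Your section spans half the body, so it shows just one of these phases. If the trigger favors shortening, you could finish fifteen rolls with hardly anything to measure.

With nociceptors it probably does, although the following figures are for blue light, and your more penetrating red light could give a weaker bias. Larvae roll toward the side receiving nociceptive input, and about 80% of rolls evoked through the objective show the facing muscles contracting, probably because the nearer neurons are driven harder. At about six rolls per relaxing view, you would need ninety per genotype. Choose Goro, whose activation yields both views, possibly by bypassing information about stimulus location. An even split isn't guaranteed, so count the phases in a pilot of each genotype, set your numbers accordingly, and measure relaxation only in the relaxing views.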